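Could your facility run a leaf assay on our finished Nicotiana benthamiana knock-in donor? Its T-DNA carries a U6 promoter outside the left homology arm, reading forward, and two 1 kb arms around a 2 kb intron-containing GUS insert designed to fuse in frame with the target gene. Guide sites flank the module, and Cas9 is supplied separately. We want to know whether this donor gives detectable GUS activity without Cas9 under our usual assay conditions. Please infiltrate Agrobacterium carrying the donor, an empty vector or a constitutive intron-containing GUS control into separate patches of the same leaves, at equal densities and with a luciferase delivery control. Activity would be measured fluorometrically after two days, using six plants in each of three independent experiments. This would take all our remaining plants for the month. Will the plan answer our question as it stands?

Your donor could well make some GUS without being integrated at its target. U6 is normally a polymerase III promoter, and its transcripts are poor messages that tend to end at runs of thymidines, but that does not guarantee silence. Some polymerase II transcription could begin there or within the left arm, and many T-DNA copies are present after infiltration. Any of these routes would produce exactly the Cas9-independent activity you want to measure, so none would spoil the test.

What would mislead you is fluorescence that did not come from donor expression in plant cells. Agrobacterium is the obvious source, but it cannot splice the intron, so it should not make functional enzyme from your insert. Leaf extracts contribute some fluorescence and may have a little native activity, while the substrate can hydrolyse slowly by itself. The empty-vector patches include all of these, in the same leaves and at the same bacterial density.

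A negative result could mislead if delivery failed or the extract inhibited the reaction. Luciferase reports on delivery, and the constitutive control shows that splicing, extraction and the assay all work. Two days is a reasonable interval for transient expression. Very weak activity might emerge later or with a more sensitive method, but you are asking what is detectable under your usual conditions. Eighteen plants across three experiments, with comparisons made within leaves, should reveal a consistent signal above background.

Would further constructs justify a share of your last plants? A donor lacking U6 would help locate the source of any activity, and a Cas9 treatment would show how background compares with the signal during editing. Both address later questions, and the first would be pointless if this donor proves silent. Adding them now would take leaf space from the comparison you need.

I cannot predict whether the donor will be positive, but I am confident that either outcome will be interpretable. Yes, the plan answers your question, and we can run it as it stands.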